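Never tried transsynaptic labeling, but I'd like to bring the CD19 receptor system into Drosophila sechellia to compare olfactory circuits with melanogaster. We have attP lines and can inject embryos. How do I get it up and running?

Start by requesting the CD19 system (TRACT) plasmids and melanogaster stocks from the Lois lab. You need a LexA driver, LexAop CD19 ligand, pan-neuronal receptor and UAS reporter. The receptor releases GAL4, so your driver can't use GAL4. Ask for the synaptobrevin and syndecan ligands, since others, including neurexin, can label non-partners despite looking synaptic.

Inject each attB construct with phiC31 integrase, at roughly 200 to 400 ng/µl, using a marker visible in your strain. Plan landing sites carefully, since you won't have melanogaster's balancers, and add noni to the food to improve egg laying.

Check that receptor plus reporter stays dark without ligand, trying another site if it leaks. Then test Or22a, expecting DM2 projection neurons after one to two weeks, with melanogaster alongside. Ligand specificity varies between labs, so check in both species that uniglomerular projection neurons of other glomeruli stay dark.

Match age and temperature, and confirm species differences with a second insertion or dye fills, since expression differences can mimic rewiring.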